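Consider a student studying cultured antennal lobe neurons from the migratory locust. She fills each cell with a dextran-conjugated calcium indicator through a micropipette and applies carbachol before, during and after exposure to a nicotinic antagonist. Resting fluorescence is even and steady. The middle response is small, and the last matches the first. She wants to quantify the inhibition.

A fluorescence trace follows cytosolic calcium only while the indicator stays in the cytosol. Cultured locust neurons rapidly sequester and expel several dyes loaded as AM esters, which is why bulk loading should begin with Cal-520 AM and an ionophore check. Here, however, a well-retained dextran dye was delivered directly, so she can keep her indicator and analyze normally. She subtracts background, computes ΔF/F = (F − F₀)/F₀ using the resting fluorescence F₀, and reports percentage inhibition as 100 × (1 − antagonist response/control response). The reduction indicates reversible block.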